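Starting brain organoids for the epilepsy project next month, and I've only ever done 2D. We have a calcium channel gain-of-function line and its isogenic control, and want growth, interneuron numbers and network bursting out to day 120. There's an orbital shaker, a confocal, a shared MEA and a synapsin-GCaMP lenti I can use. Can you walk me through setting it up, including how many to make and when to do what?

I'd make separate dorsal and ventral forebrain organoids and fuse them into assembloids, because cortical organoids alone produce few interneurons. Follow one protocol closely, and the Pasca lab's (Sloan and colleagues, Nature Protocols, 2018) is a good fit.

Start with karyotyped, mycoplasma-free cells at 70 to 80% confluence. Aggregate about 10,000 per well in low-attachment round-bottomed plates with ROCK inhibitor. Use dual SMAD inhibition for the first six days, EGF and FGF2 until about day 25, then BDNF and NT3 until day 43. For ventral organoids, add IWP-2 from day 4 and SAG from day 12, both until day 24. Once formed, keep them in low-attachment dishes, feeding daily at first and every three to four days later on. The shaker is optional, but helps prevent sticking.

Plan three independent batches a few weeks apart, always with both lines together. About 48 dorsal and 48 ventral organoids per line per batch allows for sampling and losses. Photograph a dozen of each weekly for growth. At day 25 to 30, section three of each for FOXG1, PAX6 and NKX2.1, and restart any batch that is poorly patterned.

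Around day 60, make about 25 fusions per line by leaving pairs touching in microcentrifuge tubes for three days. Fix four or five at days 90 and 120, and count GABA or GAD67 cells as a fraction of neurons. Expect very little parvalbumin this early.

Add the GCaMP virus to six to eight per line around day 90 and image them at days 105 and 120, after gradually switching to BrainPhys. I'd make that your routine activity readout, since the MEA is shared. Keep the rest untransduced, including those for growth and interneuron counts. GCaMP binds calcium, so weeks of expression could soften a gain-of-function phenotype even when both lines get the same dose. That's uncertain in organoids, so plate a few untransduced ones per line on the MEA around day 90 as a check and for finer burst timing. If the lines differ more there, compare GCaMP with control virus in both lines on the MEA. Bursting may still be sparse at day 120, so keep spares to day 150.

Treat your first batch as practice, use wide-bore tips, and add a second clone if you can, since clonal differences can mimic a growth phenotype.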